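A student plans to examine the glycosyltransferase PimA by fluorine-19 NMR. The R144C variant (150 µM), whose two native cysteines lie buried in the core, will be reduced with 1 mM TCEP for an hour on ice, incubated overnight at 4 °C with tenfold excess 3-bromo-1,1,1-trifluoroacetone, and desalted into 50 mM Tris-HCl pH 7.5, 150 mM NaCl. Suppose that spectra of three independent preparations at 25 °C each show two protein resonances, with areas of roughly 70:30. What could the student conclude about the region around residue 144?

A fluorine chemical shift responds to the label's local surroundings. The three fluorines of a rotating CF3 group are equivalent, so one labelled site in a single environment, or in rapidly averaging environments, should give one line. Two lines require either slowly interconverting environments or chemically different labelled species.

The obvious chemical alternative is labelling of the native cysteines. To supply the minor peak, they would need to carry about 0.4 labels for every label at position 144. Alkylation requires an accessible thiolate, however, and core cysteines in a folded protein at 4 °C are generally strongly protected. Transient opening could allow a trace of reaction overnight, but 30% of the total signal is unlikely. Wild-type protein treated identically should give little or no signal and would confirm this directly.

Residual TCEP can also consume the reagent, but even complete one-for-one reaction would leave about 0.5 mM of the original 1.5 mM, still a threefold excess over protein. Incomplete labelling would lower the overall intensity without creating a second peak, since unlabelled protein is invisible. Small fluorinated by-products should be removed by desalting, and any remainder would give sharp lines readily distinguished from those of a protein this size.

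The student can reasonably conclude that the region around residue 144 occupies at least two conformational states in the labelled variant, populated at roughly 70:30 provided the spectra are fully relaxed. This fits PimA's known ability to refold part of its N-terminal domain. Any exchange is slow relative to the frequency separation of the peaks. Saturation transfer or a reversible ligand-induced change in the areas would demonstrate interconversion and help assign the states, while the exact populations need not be those of the unmodified enzyme.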